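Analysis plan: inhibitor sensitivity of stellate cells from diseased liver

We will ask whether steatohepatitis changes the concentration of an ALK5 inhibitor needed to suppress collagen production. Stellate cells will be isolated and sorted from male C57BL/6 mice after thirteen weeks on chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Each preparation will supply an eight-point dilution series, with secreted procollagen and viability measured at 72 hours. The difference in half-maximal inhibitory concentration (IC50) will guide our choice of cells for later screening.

The comparison depends first on controlling bacteria during isolation. When made without antibiotics, CDAHFD preparations are consistently contaminated, even under precautions sufficient for chow preparations. Bacteria could alter viability and collagen output in just one group, and curve fitting could not separate that from a diet effect.

All digestion, wash, gradient, staining and sorting buffers will therefore contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. We will supplement them all because the minimum necessary set is not established. The initial EGTA perfusion will contain none. Enzyme solutions will be filter-sterilized and the perfusion line sterilized.

Chow preparations will receive identical exposure, since effects of these drugs on stellate cells are uncertain. Our conclusions will apply to cells isolated under these conditions.

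The treatment lowers contamination without ensuring sterility. We will inspect each final suspension and examine cultures daily. Preparations showing bacteria will be excluded before procollagen values are viewed, and exclusions will be reported by diet.

For each remaining mouse, we will normalize procollagen to vehicle wells and fit a four-parameter logistic curve. We will compare log IC50 between diets, with the mouse as the experimental unit, and report the IC50 ratio with its 95% confidence interval alongside viability.

We will not interpret contamination as evidence of a leaky gut. Whether bacteria reach the liver beforehand or enter during isolation is unsettled, and liver 16S qPCR cannot resolve this.

The problem is documented at one facility and may differ in ours. Omitting antibiotics would nevertheless require a pilot in several mice per diet, with no growth on blood agar from pre-perfusion liver, outlet enzyme buffer or a saline handling blank, and cells remaining clean for a week without antibiotics. This study includes no such pilot, so supplemented buffers will be used for every animal.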